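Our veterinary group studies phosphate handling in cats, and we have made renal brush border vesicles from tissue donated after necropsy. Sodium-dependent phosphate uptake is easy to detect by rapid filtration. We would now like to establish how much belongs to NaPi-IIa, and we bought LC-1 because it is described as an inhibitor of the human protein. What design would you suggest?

Obtain a NaPi-IIa-selective compound such as BAY-767 before starting. LC-1 acts on NaPi-IIa, NaPi-IIb and NaPi-IIc alike, so using it alone credits one transporter with the work of three. The excess is negligible in mouse kidney vesicles but roughly 20–40 percentage points in human ones, and you cannot assume which cats resemble.

Selectivity in other species is also uncertain evidence for cats. Test both compounds at their working concentrations against each expressed feline SLC34 transporter, or call your assignments provisional.

Establish the linear time window in your vesicles, then build dose curves from 1 nM up to 100 µM, beyond which neither compound dissolves. Look for saturation, since partial block distorts the shares.

For each cat, measure triplicates in NaCl and KCl at 1% DMSO, and take the difference between salts under vehicle (V), BAY-767 (S) and LC-1 (P). Assign the fraction (V − S)/V to NaPi-IIa, (S − P)/V to NaPi-IIb and NaPi-IIc together, and P/V to unidentified non-SLC34 carriers. The middle fraction shows how far LC-1 alone would have misled you.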